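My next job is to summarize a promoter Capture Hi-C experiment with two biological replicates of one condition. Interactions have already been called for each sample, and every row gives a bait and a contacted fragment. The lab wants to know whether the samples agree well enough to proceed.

A quick count of identical rows could make me condemn good libraries, since thinly sampled peaks often recur several fragments apart. That count also depends on software: ChiCMaxima gives under 10% and GOTHiC around half, without necessarily finding better loops. I will measure nearest-call distances between replicates, bait by bait, and set a tolerance from their distribution, probably 20 kb. I will report agreement both ways, noting that the higher figure sacrifices single-enhancer resolution. Other labs' experience is mixed, so I must confirm shared peaks by overlaying our smoothed profiles.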